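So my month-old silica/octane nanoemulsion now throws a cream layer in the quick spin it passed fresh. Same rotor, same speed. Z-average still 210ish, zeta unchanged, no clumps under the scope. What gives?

My best bet is that you have grown a population of larger droplets that the Z-average is missing. It can stay nearly flat for weeks while the distribution broadens, though you will need to confirm that for your emulsion. Octane is soluble enough in water to Ostwald ripen over a month, and patchily coated droplets can also coalesce. Creaming speed scales with diameter squared, so a 1 µm droplet rises over twenty times faster than a 210 nm one. Those droplets also drift to the top in storage, so your pipette may never have picked them up.

Next is weak, reversible flocculation. Loose flocs cream readily but fall apart on dilution for DLS or under a coverslip, and zeta need not change. Also check that spin time, fill height and temperature matched, since a warm run lowers the viscosity and speeds creaming.

First compare the intensity distribution and PDI with your fresh data, as a clear rise in PDI points to broadening. Then skim the cream, gently redisperse it in your aqueous phase and put it through both DLS and the microscope. Saturate the diluent with octane first so the droplets don't shrink. Distinctly larger sizes or visible single droplets mean coarsening. If it goes straight back to about 210 nm and its original PDI, flocculation is the likely answer.

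For coarsening, add a few percent of hexadecane or squalane to the octane before emulsifying to slow ripening, and more if needed. If that makes no difference, suspect coalescence and raise the silica-to-oil ratio or improve the particles' wetting by the oil. For flocculation, check for pH and conductivity drift, lower the salt, and cut back any large excess of free silica, which can cause depletion attraction.

If the result is ambiguous, run a gently inverted sample alongside a fresh batch by analytical centrifugation, which separates droplets by size before detecting them. Look for a wider distribution or a second population. Failing that, use laser diffraction. Next time, record the PDI and the cream height in a weekly spin, since the spin is evidently your earliest warning of change.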